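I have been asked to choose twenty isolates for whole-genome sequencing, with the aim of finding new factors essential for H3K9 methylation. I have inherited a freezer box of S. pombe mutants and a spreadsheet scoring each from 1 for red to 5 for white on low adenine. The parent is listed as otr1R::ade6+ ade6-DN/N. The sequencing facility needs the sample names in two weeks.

These scores arise because cells short of Ade6 accumulate a red pigment, and expressing the reporter reduces it. The shade also depends on the endogenous ade6 allele and on the rest of the pigment pathway. Total loss of H3K9 methylation, as in clr4∆, looks nearly white with ade6-m210 but plainly pink with ade6-DN/N. My best candidates may therefore sit in the middle of this spreadsheet.

If I simply took the highest scores, I could spend the budget on chaperone mutants, RNA polymerase II mutants, or isolates that cannot make pigment because ade5 is silenced.

I need to find where clr4∆ falls on this scale, particularly as reports from different groups are mixed. I will plate the isolates with the parent and an ade6-DN/N clr4∆ reporter strain for four days at 30 °C, then shortlist by closeness to clr4∆. RNAi mutants will match too, so I will favor those with strongly elevated tlh RNA. Isolates that also lack H3K9me2 at dg and tlh by ChIP will go for sequencing first.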